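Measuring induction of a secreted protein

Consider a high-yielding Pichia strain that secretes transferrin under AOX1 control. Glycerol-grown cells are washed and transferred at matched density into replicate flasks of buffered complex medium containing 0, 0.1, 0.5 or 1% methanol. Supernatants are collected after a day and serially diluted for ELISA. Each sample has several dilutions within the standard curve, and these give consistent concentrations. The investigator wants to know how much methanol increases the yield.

Convert each in-range reading to a concentration with the standard curve, and multiply by its dilution factor. Average these estimates for each flask, then calculate the mean and spread across replicate flasks. The fold increase at any dose is its mean concentration divided by the mean concentration without methanol. If output per cell is also of interest, divide each concentration by the culture's density at harvest before taking the ratio.

A methanol-free comparison can mislead when a strong secretor grows on nitrocellulose over buffered complex agar. There, uninduced patches may look as dark as induced ones, probably because protein builds up on the membrane until the stain saturates. In the present experiment, the supernatants were diluted into the working range of the assay, where more protein still gives more signal.

The flasks without methanol are therefore a valid baseline, and the ordinary calculation needs no adjustment. Report the concentrations alongside the ratios, and select the dose from the measured yields.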